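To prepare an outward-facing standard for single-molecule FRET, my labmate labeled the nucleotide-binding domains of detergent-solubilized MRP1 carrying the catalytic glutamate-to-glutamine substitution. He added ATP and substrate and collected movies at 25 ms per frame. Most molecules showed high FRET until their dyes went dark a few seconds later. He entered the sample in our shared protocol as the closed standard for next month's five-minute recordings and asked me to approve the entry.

The usual approach is to trust the mutant because it looks closed, but structures and short movies reveal only how abundant closure is. Wild type stays closed for roughly 1/k_hydrolysis + 1/k_reopening, while the mutant escapes by reversing closure after roughly 1/k_reverse. If hydrolysis is fast and the opening rates are similar, the mutation adds nothing. It holds some transporters for tens of minutes, but with MRP1 in detergent he should expect about half a minute. Almost no molecule would last five minutes.

I would approve a standard after these steps.

1. Prepare the mutant, wild type with 1 mM orthovanadate, and untrapped wild type, each with 5 mM Mg-ATP and saturating substrate. Vanadate goes with wild type because it traps ADP after hydrolysis. It needs testing too, since some transporters remain mostly open with it.

2. Preincubate, and keep all ligands present during imaging. Ten to twenty minutes is an untested starting point, so check fresh fields until the high-FRET fraction levels off.

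3. Record for much longer than the untrapped dwell, which is the most important change. Try 300 ms frames at lower power, accepting that brief openings may be missed. Verifying five minutes will take still less exposure.

4. Report molecules that never close, and leave them out of the kinetics.

5. Measure closed occupancy and dwell time in every sample. Obtain k_bleach from irreversible signal losses, keeping reversible FRET drops separate. For dwells ending either way, use 1/τ_closed = 1/τ_observed − k_bleach.

6. Accept a trap only if it supplies enough closed molecules and clearly outlasts untrapped wild type. Half will stay closed for five minutes only if τ_closed exceeds about 430 seconds.

If neither qualifies, he can still use closed segments to locate the peak and estimate bleaching, censoring each segment when it opens.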